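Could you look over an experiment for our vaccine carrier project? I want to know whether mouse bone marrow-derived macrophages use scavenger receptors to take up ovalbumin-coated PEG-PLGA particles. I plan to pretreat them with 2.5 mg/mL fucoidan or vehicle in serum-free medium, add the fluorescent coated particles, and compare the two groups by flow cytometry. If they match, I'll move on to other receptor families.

Moving on because the groups match could mean abandoning a receptor that matters. In serum-free RAW 264.7 cells, high-dose fucoidan increases uptake of bare PEG-b-PPS polymersomes, for unknown reasons. A similar boost could conceal blockade of coated particles, although that has not been shown. Whether primary macrophages and PLGA show the increase is an open question, so measure it yourself.

Give washed cells either uncoated or ovalbumin-coated particles, each with vehicle and with your fucoidan dose. Keep serum out so that the uncoated particles stay bare. Subtract cell-only background from each median fluorescence, and check viability and surface levels of the scavenger receptor SR-A1.

Look at the uncoated pair first. If fucoidan leaves it unchanged, there is no sign of this problem. If uptake drops, you cannot credit inhibition to ovalbumin alone. If it climbs, a drop for coated particles supports a coating-dependent, fucoidan-sensitive route, while level or higher coated uptake settles nothing. In that last case, keep scavenger receptors among your candidates.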